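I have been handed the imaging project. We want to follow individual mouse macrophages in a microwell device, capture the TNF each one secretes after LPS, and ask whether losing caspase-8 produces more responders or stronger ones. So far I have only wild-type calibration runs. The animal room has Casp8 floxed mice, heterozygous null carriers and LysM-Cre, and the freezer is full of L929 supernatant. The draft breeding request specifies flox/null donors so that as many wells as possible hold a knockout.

Each trace will come from a cell whose ancestors survived in the marrow and then through a week of culture. Early myeloid progenitors need caspase-8. If a single excision removes it, they may die, and I would load the device with cells that escaped Cre. Flox/null marrow in L929 medium can fail to give deleted macrophages, and I could misread that as unchanged secretion.

I will therefore request flox/flox LysM-Cre donors and Cre-negative littermates, and grow their marrow in 100 ng/mL recombinant M-CSF for imaging on day 7. Needing two excisions may postpone the loss until cells tolerate it. I will avoid a Ripk3 cross or continuous necrostatin-1, because either would mute the response I want to see.

The timing idea is untested and experience differs between labs, so I should pilot both changes together. Before booking the microscope, I will check yield, macrophage markers and deletion, using PCR and immunoblot on differentiated cells. I also need a viability dye and parallel LDH measurements, since knockouts die more even at rest.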